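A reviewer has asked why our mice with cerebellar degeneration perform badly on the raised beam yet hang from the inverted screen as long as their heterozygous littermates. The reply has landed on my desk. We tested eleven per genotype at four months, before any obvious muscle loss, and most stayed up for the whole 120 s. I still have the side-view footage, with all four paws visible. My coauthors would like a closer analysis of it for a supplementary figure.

The customary next step is to count hindlimb detachments as failed grips, but this risks penalising the most agile mice. Hanging from the forelimbs is something healthy animals do while exploring. Ataxic animals can last equally long by keeping their rear paws planted and pausing.

For the figure, I will ask a blinded labmate to count hindlimb releases made with the forepaws secure, tentatively plotting more as better. The next panels will show immobility bouts and their summed duration, where more is worse. Since bouts often end within 3 s, we will test a minimum near 1 s on anonymised clips and commit to it beforehand. Forelimb releases get no presumed direction, and missed grasps and grip losses causing falls are listed apart. I will retain latency and the number reaching cutoff, dividing the other measures by hang time if it varies.

Support for this reading is limited, so I will compute Spearman correlations with beam performance separately for each genotype, and rethink it if releases accompany missteps. The reply must also concede that fatigue or lower exploration could contribute.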